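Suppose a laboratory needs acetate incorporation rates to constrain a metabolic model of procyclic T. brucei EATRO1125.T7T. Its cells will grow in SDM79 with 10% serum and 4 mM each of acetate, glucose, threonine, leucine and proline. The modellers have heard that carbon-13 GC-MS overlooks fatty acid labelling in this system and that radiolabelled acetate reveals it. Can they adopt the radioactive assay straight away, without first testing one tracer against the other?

A model built hastily on enrichment would set acetate flow into fatty acids to zero, removing a route that takes about as much label as sterol synthesis does. The laboratory can adopt carbon-14 directly, because these are the cells and conditions in which it is known to work.

Label 10^8 cells for 16 hours in 5 ml of the medium with 10 µCi of [1-14C]acetate. Include reference cells as a routine control for variation between runs. Halve the lipid extract, prepare fatty acid methyl esters from one half and keep the other for sterols. Resolve them on separate thin-layer plates. Divide each band's dpm by the dpm per nmol of total medium acetate, correct for the halving and the fraction loaded, and express the result per hour and per cell number.

Carbon-13 remains useful for deciding which sterols belong in the model, while its flat fatty acid reading means only below detection. Enter the radioactive rates as retained acetate incorporation, and leave synthesis from other precursors to be constrained separately.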